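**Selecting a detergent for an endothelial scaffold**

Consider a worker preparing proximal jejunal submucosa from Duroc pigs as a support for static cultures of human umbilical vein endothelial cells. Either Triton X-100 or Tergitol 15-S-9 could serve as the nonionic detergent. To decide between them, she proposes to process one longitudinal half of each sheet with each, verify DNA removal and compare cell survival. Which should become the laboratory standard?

The best starting choice is Tergitol on smooth tissue, but her proposed test could suggest otherwise. The submucosa contains smooth and wrinkled bands, and the survival advantage of the smooth band can outweigh the detergent effect. Its cause is unknown, and both bands can satisfy the DNA limit and appear alike by histology and collagen imaging. Triton can therefore win merely by receiving the smooth half, regardless of the number of donors.

For a valid test, strip off the serosa and separate the bands at their visible border. Allocate pieces randomly to both detergents within each donor and band, and compare seven-day viability band by band. Earlier tests that tied detergent to side need repeating.

To prepare the scaffold, apply protease inhibitors, then alternate hypotonic and hypertonic washes with Tergitol, rising from 0.1% to 1% w/v, and 10 mM sodium cholate. Continue with isopropanol, Benzonase at 1500 U/cm² for 48 hours at 37°C, and antimicrobial disinfection. One-week viability is better than with Triton, although circumferential stretch at failure exceeds that of native tissue, some alpha-gal remains, and performance after implantation is unestablished. For these cultures, begin with this protocol on the smooth band.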